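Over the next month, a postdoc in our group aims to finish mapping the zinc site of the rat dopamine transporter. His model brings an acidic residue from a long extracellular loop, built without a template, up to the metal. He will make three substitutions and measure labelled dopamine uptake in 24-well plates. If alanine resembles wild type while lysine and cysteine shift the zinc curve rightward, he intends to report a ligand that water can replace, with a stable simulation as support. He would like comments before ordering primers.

**Review.** The assay is suitable, but the proposed conclusion does not follow. In the human transporter in cultured cells, lysine and cysteine at D206 reduce high-affinity zinc potency severalfold, while alanine is tolerated. Cysteine also deepens maximal inhibition. Yet D206 is probably no ligand: it lies about 15 Å from zinc in the inhibitor-bound cryo-EM structure, where D191, H193, H375 and E396 hold the ion. Long-range repulsion by lysine and a new thiol contact from cysteine are possible explanations. He should assume that modest shifts could mislead in the rat protein too. His modelled loop is unreliable, however still it stays in simulation.

I recommend this sequence.

1. Establish surface expression and basal transport for every construct. Healthy values make a mutant interpretable, although the misleading shifts also occur in healthy mutants.
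2. Run wild type and a known-ligand mutant in parallel with the new ones, starting with 0–10 mM zinc chloride and a 5-minute preincubation.
3. Subtract nonspecific uptake, divide by the zero-zinc value, and fit one or two components. Report high-affinity inhibition separately from background inhibition, and potency separately from maximal effect. Do not present an IC50 as a binding constant.
4. Check the geometry, which matters most because the curves cannot identify contacts. Labs have obtained differing results, so he should locate his own candidate in a zinc-bound experimental structure, using the aligned human position if necessary. A distance of about 2–2.5 Å supports contact even with a silent alanine, since some proteins bind zinc with a usual ligand missing. A far longer one points to nearer residues.
5. If alanine is silent, try alanine at other candidates first, following up any that diminish the high-affinity component.

He should drop the water claim, leave his candidate unassigned, and add alanine primers for the other plausible ligands, guided by the human site, to this order.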